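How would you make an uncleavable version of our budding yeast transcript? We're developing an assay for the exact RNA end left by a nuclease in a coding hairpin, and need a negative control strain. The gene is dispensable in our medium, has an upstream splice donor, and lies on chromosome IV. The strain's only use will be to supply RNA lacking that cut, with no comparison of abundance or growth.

You might fear that editing the gene will sicken the cells, but they can do without it in your medium.

Removing a processing signal means supplying other bases, and those can invite a different kind of processing. With a donor upstream, synonymous changes may create a splice acceptor and probably send some transcripts into decay. That misleads people who use the amount of rescue to measure the importance of cleavage.

It could happen in your strain too, but you are measuring no rescue. Losing some molecules to splicing doesn't restore the nuclease's cut in the rest, so the preparation remains a valid negative.

Go ahead with standard synonymous substitutions. Change the bases that the nuclease needs for hairpin recognition, leaving your assay's primer sites intact, and sequence the locus. Confirm on a northern blot that the transcript is present and the cleavage fragments are gone, then process this RNA alongside wild type.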